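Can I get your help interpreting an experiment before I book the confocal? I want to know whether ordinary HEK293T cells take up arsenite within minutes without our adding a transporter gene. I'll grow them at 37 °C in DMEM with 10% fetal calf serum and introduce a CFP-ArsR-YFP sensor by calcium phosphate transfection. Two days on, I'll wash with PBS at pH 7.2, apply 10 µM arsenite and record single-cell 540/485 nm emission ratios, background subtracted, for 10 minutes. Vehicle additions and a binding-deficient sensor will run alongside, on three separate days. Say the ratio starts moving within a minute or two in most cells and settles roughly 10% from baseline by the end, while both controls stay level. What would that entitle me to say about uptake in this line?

At pH 7.2, arsenite is mostly neutral arsenous acid, a small molecule that can enter through endogenous routes such as aquaglyceroporins and possibly glucose transporters. A cytosolic sensor responding within a minute or two is therefore plausible without an added transporter.

I did consider whether you could be watching injury instead. Arsenite at 10 µM can trigger stress signalling and harm cells over hours, but to explain this trace it would have to make most cells leaky, or substantially disturb their cytoplasm, within two minutes. That is far too quick for this dose. Leaky cells would also tend to lose soluble sensor, and changes in pH, volume or fluorophore behaviour should move the binding-deficient version as well. Its flat trace is good evidence that your response requires arsenite binding.

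The other consideration is whether transfection and the PBS wash create an unusual entry route. Two days after calcium phosphate treatment, widespread membrane leakiness is unlikely, and ten minutes in PBS is a mild exposure for cells that remain attached. The absence of glucose and serum could alter the rate, so I would state the buffer when reporting it, but it is unlikely to create uptake where there was none.

You would be entitled to say that sensor-expressing HEK293T cells take up arsenite within minutes of exposure to 10 µM in PBS, without an introduced transporter gene. A reproducible 10% change is a credible response for this kind of FRET sensor, and your controls support that reading. It would not identify the entry route or give an absolute intracellular concentration or flux, and the plateau could reflect either sensor saturation or a steady intracellular level. For the question you are asking, I would book the confocal.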